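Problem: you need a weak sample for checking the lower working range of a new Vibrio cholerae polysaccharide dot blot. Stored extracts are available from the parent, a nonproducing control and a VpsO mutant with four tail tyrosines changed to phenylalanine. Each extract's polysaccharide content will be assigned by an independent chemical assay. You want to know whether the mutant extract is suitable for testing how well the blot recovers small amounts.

The mutant extract is suitable. This genotype causes trouble when its low output is taken to show that phosphorylation promotes production. In the strain where that reversal is known, the four-site mutant makes roughly 25-fold less polysaccharide, but a dead kinase with an intact tail makes more. Questions about direction need the dead kinase, a phosphatase mutant and their combination.

Your extract gets its value from an independent assay, and you are drawing no conclusion about the kinase. The reason it contains little polysaccharide has no bearing on the test, so validate the blot in the usual way.

1. Mix and aliquot each extract, so that both assays receive the same material with the same freezing history.

2. Obtain the chemical reference values, using the nonproducer to account for background. Make sure the weak sample lies within that assay's working range. Use its measured value instead of an expected fold change.

3. Prepare a twofold dilution series of the parent extract as a standard curve. Dilute it in nonproducer extract to keep the background material similar.

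4. Spot equal volumes of the standards, mutant extract and nonproducer in triplicate on one membrane. Image below saturation and subtract the nonproducer signal.

5. Read the mutant from the curve and calculate recovery as 100 × blot estimate ÷ reference value. Repeat on separate days to assess precision against limits chosen beforehand.

6. If the weak spot merges with background, load more or improve blocking and detection. If recovery is poor despite a clear signal, spike in a known amount of parent extract to look for interference.

Use the mutant extract as your low control, and accept the blot at that level once recovery and precision meet your limits.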